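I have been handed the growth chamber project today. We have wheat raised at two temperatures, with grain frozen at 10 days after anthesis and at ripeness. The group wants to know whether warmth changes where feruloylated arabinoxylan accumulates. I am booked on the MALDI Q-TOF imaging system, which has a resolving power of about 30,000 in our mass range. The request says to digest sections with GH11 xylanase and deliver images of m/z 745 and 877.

I should first ask what else lands on those masses. For sodium adducts, m/z = 41.000 + 132.042 × pentoses + 42.011 × acetyls + 176.047 × feruloyls. Singly acetylated oligomers come at 743 and 875, putting their M+2 isotopes about 0.01 Da from my targets. Separating them takes a resolving power near 70,000, so the Q-TOF will not rescue me.

Ten-day grain is likely to be heavily acetylated. Those isotopes carry roughly 10% of their parents' intensity, while ferulate may give under 1% of the nonferuloylated signal. I could end up reporting a temperature effect on acetylation as one on ferulate.

The essential change is to digest with acetylxylan esterase alongside the xylanase. I cannot use alkali, which would take the ferulate off too.

1. I will get a CE6 esterase and verify that it spares a feruloylated standard.
2. I will desalt both enzymes into water and spray finely, starting with xylanase at about 5 U/mL and 0.3 µL/mm². Sections will incubate for three hours at 40 °C in saturated humidity.
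3. I will raise the esterase dose on ten-day tissue until the 42 Da ladders disappear.
4. I will use that mixture on ripe grain too, since deacetylation enlarges the unmodified pool and may help xylanase reach its substrate.
5. Neighboring sections will get xylanase alone to show where acetylation lies. Nobody wants β-glucan, so I can omit lichenase.
6. Every section will receive the same amount of xyloglucan heptasaccharide standard, because young tissue can respond many times more strongly. The matrix will be DHB with equimolar dimethylaniline.
7. I will check that 743 and 875 are gone and that 745 and 877 survive. Where acetylated signal lingers, I will subtract its predicted M+2 and flag small remainders as uncertain.
8. I will compare feruloylated-to-nonferuloylated ratios, calling them relative indices because the classes ionize differently.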